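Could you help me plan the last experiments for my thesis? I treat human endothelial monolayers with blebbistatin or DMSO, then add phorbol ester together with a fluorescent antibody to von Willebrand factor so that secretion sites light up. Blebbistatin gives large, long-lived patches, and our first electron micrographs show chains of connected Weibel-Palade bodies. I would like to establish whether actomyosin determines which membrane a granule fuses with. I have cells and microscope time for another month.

Most people would score more chains in the existing samples, assuming that the antibody cancels because both groups received it. That would only measure the combined effect more precisely. The antibody traps VWF, and can raise cumulative fusion severalfold when expulsion is also impaired, despite doing little alone.

Nor do long-lived patches settle anything. Disrupting actin keeps fused granules open for minutes without making them fuse together more often. The large rise needs obstructed cargo, which probably stalls membrane retrieval by clathrin.

Spend most of the month on the first three steps.

1. Prepare four groups: DMSO, blebbistatin, DMSO with antibody, and blebbistatin with antibody. Stimulate them identically.
2. Identify fused granules after fixation by applying anti-VWF and 10 nm gold to unpermeabilised cells.
3. Follow each through serial sections and calculate the fraction whose membranes clearly contact another granule. Report the antibody-free difference as blebbistatin's effect. The interaction is (blebbistatin − DMSO with antibody) − (blebbistatin − DMSO without).
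4. Record coated buds attached to each fused granule in any section, leaving out uncoated tubules. An excess may reflect delayed scission, so do not call it increased endocytosis.
5. Test retrieval using Dynasore at 25 µM, 15 minutes before stimulation, and AP-2 knockdown in separate dishes. Verify a transferrin uptake block for each. Expect more cumulative fusion, and use fractions because the knockdown adds granules.
6. Film fluorescent VWF without antibody to establish which granule fuses first. You will miss events involving emptied granules, so expect a lower figure than from sections.

An increase confined to antibody dishes points to obstructed release. One that remains without antibody needs another explanation, which could still be impaired release or retrieval rather than partner selection. The supporting evidence is narrow, so blebbistatin may differ from cytochalasin. Touching membranes only suggest fusion, and retention of fusion machinery remains a hypothesis.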